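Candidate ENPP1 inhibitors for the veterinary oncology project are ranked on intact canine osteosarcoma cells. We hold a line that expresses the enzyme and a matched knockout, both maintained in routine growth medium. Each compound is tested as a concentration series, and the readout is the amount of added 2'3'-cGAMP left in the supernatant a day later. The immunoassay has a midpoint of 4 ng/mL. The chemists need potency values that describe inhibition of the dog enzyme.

Move the cells into medium containing 10% charcoal-stripped FBS before adding any compound. Routine FBS contributes bovine ENPP1, so a curve obtained in it mixes inhibition of two enzymes. Stripped serum keeps most of its protein yet can be without this activity, which leaves the cells as the source of hydrolysis and spares them serum starvation.

1. Rinse thoroughly during the medium change, since residual routine serum brings the bovine enzyme back.
2. Reserve wells for medium alone, knockout cells and vehicle-treated expressing cells. The first two should keep most of their cGAMP, while the third defines uninhibited degradation.
3. Apply the compounds and wait 30 minutes so that they can bind. Add no other protective inhibitor, as it would block the target.
4. Supply 100 ng/mL cGAMP, withdraw a baseline aliquot and collect again at roughly 20 hours. The pair gives each condition its own reference.
5. Dilute baseline, cell-free, knockout and fully inhibited samples 1:25. All should be near 100 ng/mL, and 100 divided by the 4 ng/mL midpoint is 25. Loading them neat in anticipation of serum-driven loss risks saturating the assay and flattening the potency curve.
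6. Read vehicle and partly inhibited samples at 1:25, 1:5 and neat, because their remaining cGAMP may vary widely.
7. Divide each endpoint by its baseline to obtain recovery, R. Compute the loss due to cells as 1 − R(cells)/R(cell-free), and plot it against compound concentration. The concentration that halves the vehicle loss gives an apparent potency under these conditions.
8. Accept the plate only if cell-free recovery is close to one. Otherwise, suspect the serum batch. If knockout wells alone show unexpected loss, check the rinsing first.

Qualify each serum purchase in cell-free wells. The missing activity is documented for a single commercial product, its cause is unknown, and other stripping processes may differ.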